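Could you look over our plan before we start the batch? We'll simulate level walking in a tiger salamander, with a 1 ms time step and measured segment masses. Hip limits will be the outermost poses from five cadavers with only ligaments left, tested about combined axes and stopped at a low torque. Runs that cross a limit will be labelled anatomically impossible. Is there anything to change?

Yes, the label. You are reading the place where a test ended as the place where movement must end. A measurement halted early establishes only that things can go at least that far, and repeating it on a few individuals leaves much of their natural variety unseen. Your low torque and five hips could both make the permitted region too small, so realistic runs may be declared impossible.

Even a well-measured cadaver envelope can be exceeded in life. The little evidence available puts normal walking about 20° outside in hip extension, against differences of more than 40° among cadavers. Cautious loading is just one possible reason.

Before launching, inspect the stopping torque and sampling density near full extension. If the tissue permits, try higher torques, discarding trials with loosening or tearing. Run the batch with both measured and widened limits. Where an excess is similar to the variation among your hips, label it "beyond our sampled range, not excluded", and check that run against bone poses from living salamanders.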